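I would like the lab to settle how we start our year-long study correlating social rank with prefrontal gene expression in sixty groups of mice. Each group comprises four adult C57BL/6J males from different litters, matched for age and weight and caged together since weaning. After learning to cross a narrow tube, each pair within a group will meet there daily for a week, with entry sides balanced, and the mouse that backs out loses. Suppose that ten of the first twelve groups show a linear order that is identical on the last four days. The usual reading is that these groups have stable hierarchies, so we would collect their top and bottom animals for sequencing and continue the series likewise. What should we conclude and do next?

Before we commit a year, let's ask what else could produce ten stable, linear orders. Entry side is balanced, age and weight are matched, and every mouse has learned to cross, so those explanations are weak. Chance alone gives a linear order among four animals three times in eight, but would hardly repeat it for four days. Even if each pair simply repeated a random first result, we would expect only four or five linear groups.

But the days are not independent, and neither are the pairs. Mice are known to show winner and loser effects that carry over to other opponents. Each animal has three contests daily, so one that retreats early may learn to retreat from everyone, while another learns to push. Could that feedback be the main source of our orders? It would have the most room if the mice entered the tube with nothing decided between them. Ours have been caged together since weaning, and male mice living that way ordinarily sort out who yields to whom. Any winner and loser effects have therefore been at work in the cage for weeks or months, across far more encounters than our twenty-one per animal. I expect the tube to be reading those relationships, and ten linear, repeatable orders fit that well.

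For the same reason, I would not treat the week's wins and losses as a separate experience that spoils the tissue. They most likely continue each animal's usual role, and what accompanies that role is what our correlation is meant to find.

Had we used isolated strangers, there would be no shared history to read, and I would not count on tube contests to supply one. Results on that point are mixed between labs, so it is sensible to verify stability in our own animals, as we are doing.

Let's accept the ten hierarchies, collect their top and bottom mice for sequencing, and carry on with the series. We should keep requiring the same linear order on the last four days, and leave unranked any group that fails, including the present two.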